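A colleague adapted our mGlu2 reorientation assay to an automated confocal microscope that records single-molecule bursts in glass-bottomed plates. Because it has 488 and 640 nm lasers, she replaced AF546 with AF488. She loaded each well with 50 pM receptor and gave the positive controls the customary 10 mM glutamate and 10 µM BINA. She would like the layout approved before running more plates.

Bursts arise when single receptors cross the focus and briefly outshine the surrounding solution. Here BINA outnumbers receptor 200,000-fold and adds fluorescence under 488 nm light, so the control wells risk losing bursts that no subtraction can restore. She should remake them with 1 µM BINA, keeping 10 mM glutamate, which should preserve both visible bursts and full reorientation. That working dose comes from one instrument. She should therefore confirm that protein-free wells read well below her burst threshold, and that both doses give equal active fractions with AF546 on the original microscope.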